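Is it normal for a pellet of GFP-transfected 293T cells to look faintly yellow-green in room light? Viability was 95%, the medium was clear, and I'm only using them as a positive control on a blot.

Yes, that's normal. 293T cells make so much GFP from a strong promoter such as CMV that the pellet often looks yellow-green by eye, because the protein absorbs the blue part of room light and emits green. With 95% viability and clear medium, it simply means the transfection went well.

Go ahead and wash the pellet in cold PBS, then lyse it as usual, or freeze it dry at minus 80 °C until you need it. The cleared lysate may look green too, and the color will disappear when you boil it in sample buffer.

The main thing to watch is overloading, since a visibly green pellet can give a band that swamps its neighbors. For an anti-GFP blot, start with about 1 µg of total protein, or a 1:10 to 1:20 dilution of your usual load, and leave a lane of sample buffer between the control and any faint samples. Take a short exposure first, and dilute further if the band is saturated or has a hollow center. Free GFP runs at about 27 kDa, while a fusion will run that much above its partner's size.

Freeze the spare lysate in small aliquots, as this one pellet should supply positive controls for many blots.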